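If an object shifts relative to the window through which we observe it, a change of view can pass for a change in the object.

Brain researchers meet this in young minipigs. They label cells beneath an opening in the skull, but the bone remodels and the brain tilts. Months later, outer sites can be hidden, as though the label had failed. Mapping sites against the brain's own blood vessels locates them again.

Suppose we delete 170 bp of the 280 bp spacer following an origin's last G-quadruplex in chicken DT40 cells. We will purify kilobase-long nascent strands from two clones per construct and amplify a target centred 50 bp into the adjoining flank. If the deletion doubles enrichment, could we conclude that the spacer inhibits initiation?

We could not. The amplicon is our opening in the skull, and the motif is the landmark that matters. Their separation falls from 330 to 160 bp. Here the shifted view happens to raise the signal, so we might invent an inhibitor.

Long nascent strands still form a peak, and moving less than 200 bp along it can change the reading about twofold. That figure is too thinly supported to use as a correction. Instead, give the deletion its own amplicon, centred 220 bp into the flank, calibrate both pairs on the corresponding genomic DNA, and compare the constructs at 330 bp.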